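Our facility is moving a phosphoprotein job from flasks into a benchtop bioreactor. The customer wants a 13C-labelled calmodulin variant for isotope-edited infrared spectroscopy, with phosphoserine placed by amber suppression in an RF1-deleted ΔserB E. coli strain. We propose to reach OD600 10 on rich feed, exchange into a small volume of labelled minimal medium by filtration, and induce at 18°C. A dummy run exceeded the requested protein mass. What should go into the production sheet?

Write the sheet around a low-density batch culture. Exchanging medium by filtration recreates the dense, cool, minimal-medium conditions that undermine fidelity in flasks. With RF1 absent, near-cognate tRNAs can complete the chain using standard amino acids, so you could meet the mass target while most of the product has no phosphate. The infrared spectrum would average over all those molecules.

Charge the vessel with complete labelled medium and seed it at 1% from a non-inducing overnight culture. Omit the feed and filtration. Hold 37°C, add IPTG to 1 mM when OD600 reaches 0.6–0.8, and cool towards 25°C only if the protein becomes insoluble.

These settings come from flask work, and the separate effects of density and medium are unclear. Qualify them without label at 25, 30 and 37°C, with early and overnight harvests. On Phos-tag, include an unphosphorylated control and divide the shifted band by both bands combined. Let that ratio outrank yield. Release the labelled lot on Phos-tag and mass spectrometry results, and warn the customer that a tenth to a fifth may remain unmodified.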